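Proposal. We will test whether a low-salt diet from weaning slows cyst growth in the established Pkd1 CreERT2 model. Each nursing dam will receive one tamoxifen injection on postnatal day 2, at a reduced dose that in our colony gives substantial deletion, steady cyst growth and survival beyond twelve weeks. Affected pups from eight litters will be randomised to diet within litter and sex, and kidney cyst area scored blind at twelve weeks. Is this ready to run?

Review. You rely on a fixed dose to give both groups the same starting lesion. That assumption can fail when groups are treated at different stages, since the response to an inducer may change with development. With tamoxifen through milk, measured kidney Pkd1 deletion drops from roughly 30% at day 2 to around 1% after the first week, for unknown reasons. A group induced later could look protected merely because it had fewer mutant cells.

For that to happen, however, induction ages must differ. All your pups are induced on day 2, when this dose gives substantial deletion, and the diets begin well afterwards. Randomising within litters also spreads differences between dams across both arms. You have no need for an age series or an assay for rare deletion. Go ahead with the single day 2 injection as written.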